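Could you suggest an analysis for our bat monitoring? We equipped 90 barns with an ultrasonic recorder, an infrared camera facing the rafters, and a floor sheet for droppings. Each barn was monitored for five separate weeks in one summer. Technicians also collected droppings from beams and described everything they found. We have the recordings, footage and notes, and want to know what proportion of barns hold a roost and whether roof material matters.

The most important step is to allow an unused barn to produce records. Microphones pick up bats passing outside, cameras catch brief visitors, and droppings on beams can be years old. Accepting all of these tends to exaggerate occupancy and can blur the roof effect. Separating the instruments while still trusting every record will do little about that.

1. Build a table of zeros and ones by barn, week and evidence type.

2. Grade individual observations under fixed rules. Footage of bats settled in the rafters by day is unambiguous, as is a fresh pile on a sheet laid clean that week. Flight footage, scattered or undated droppings, and calls are ambiguous. Cameras and droppings thus each supply both grades, which get their own columns.

3. Assign each barn one hidden summer state, z ~ Bernoulli(ψ), with logit(ψ) depending on roof material. Model column s as y_s ~ Bernoulli(z·p_s + (1−z)·f_s), where p_s is its detection probability at a roost and f_s its false detection probability elsewhere. Set f_s = 0 in unambiguous columns. Those records force z = 1, showing how the evidence behaves at real roosts and letting the model tell p from f.

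4. Give each evidence type its own logistic regressions for p and f. Use few covariates, perhaps just wall openness for calls.

5. Fit by MCMC and compare each evidence type with posterior simulations. Report weekly detection as 1−∏(1−p_s) and weekly false detection as 1−∏(1−f_s).

6. Rerun with every f at zero, with all evidence merged, and with only daytime footage as confirmation. Compare occupancy and the roof effect.

This assumes that confirmations are never wrong and that the columns are independent given occupancy, which is doubtful if one flight triggers both devices. If few barns are confirmed, simplify and vary the priors. Accuracy for your setup is untested, so check recovery of known values from simulated data.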